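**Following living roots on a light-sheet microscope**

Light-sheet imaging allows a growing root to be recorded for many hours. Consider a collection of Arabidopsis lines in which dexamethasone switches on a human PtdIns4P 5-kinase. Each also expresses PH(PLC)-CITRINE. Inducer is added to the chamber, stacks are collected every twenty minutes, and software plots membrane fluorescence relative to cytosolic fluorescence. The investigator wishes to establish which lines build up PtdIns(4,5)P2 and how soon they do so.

Both questions need a chemical measurement. In roots, PH(PLC)-CITRINE can fail to relocate even when much of the PtdInsP pool has become PtdInsP2. A flat trace can therefore conceal essentially the entire effect, and better optics cannot recover recruitment that never happens. Competition from endogenous proteins and rapid lipid turnover are possible explanations, but the cause is unsettled. Neither plentiful free sensor nor a response to salt shows that it can see the kinase's product.

Proceed as follows, including every line regardless of its trace.

1. Grow the lines and their parent for about six days. Prepare at least three replicates of three seedlings each for both induction and mock treatment.
2. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. Where isotopes are unavailable, find a collaborator or use phosphoinositide mass spectrometry.
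3. Extract the lipids, resolve them by thin-layer chromatography, and quantify them with a phosphorimager.
4. Divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid. Calculate induced/mock values for each fraction and for the PtdInsP2/PtdInsP ratio.
5. Retain lines with parent-like mock levels in which PtdInsP2 and the ratio reproducibly rise beyond the parent's response. Twofold is an unvalidated starting threshold, to be adjusted to replicate scatter.
6. Repeat across doses and times, checking that product rises as substrate falls. Use the shortest adequate induction, since root defects can develop within 12 hours.

The microscope is more useful for watching the substrate disappear. Introduce the PtdIns4P sensor PH(FAPP1) in a separate color and look for a declining membrane/cytosol ratio. This supports kinase activity, although it neither quantifies product nor provides a calibrated ranking.

Ordinary chromatography leaves isomers unresolved, and whole seedlings dilute local changes. Any phenotype may also reflect the loss of PtdInsP. Higher-affinity product sensors might work, but check them against lipid measurements under the same induction first.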